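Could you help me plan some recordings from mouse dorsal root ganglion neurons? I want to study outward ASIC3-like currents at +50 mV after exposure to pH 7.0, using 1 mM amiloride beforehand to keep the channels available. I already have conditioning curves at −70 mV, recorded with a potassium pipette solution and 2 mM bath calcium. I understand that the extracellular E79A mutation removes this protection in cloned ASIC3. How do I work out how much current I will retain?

A quick estimate from your existing curves could overstate the protective pH shift about fivefold. In ASIC3, amiloride's shift of steady-state desensitization nearly vanishes at positive voltage, where pore block weakens. Drug in the outer pore may hinder desensitization, so driving it out would remove the protection too. Your neurons may contain mixed ASIC subunits, so check them directly.

1. Collect control and drug curves at both −70 and +50 mV. This matters most. From pH 8, condition for 20 seconds and test at pH 6, including amiloride only during conditioning. Try longer conditioning too, because the drug slows equilibration.

2. At +50 mV, be ready to resolve a shift of only about 0.1 units. Place points every 0.05–0.1 units around the control midpoint, retaining acidic ones in case protection survives.

3. Use one pipette solution and one calcium concentration throughout, and interleave fresh controls. Raising calcium shrinks the shift, which also varies between datasets.

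4. Fit normalized responses to 1/[1 + 10^(n(pH50 − pH))], letting n vary because amiloride flattens the curve. Subtract the drug midpoint from the control midpoint at each voltage. Evaluate the +50 mV drug fit at pH 7.0 to get your available fraction.

5. At each voltage, also measure fractional block, the desensitization time constant and the pH 7/pH 6 current ratio, which roughly cancels block. Expect slower decay and an enhanced ratio to persist even where protection is lost.

6. If location matters, follow up in cloned channels, examining drug-free gating first. E79A moves the midpoint substantially by itself, so it may impair desensitization without affecting binding. The pore mutation G445C reduces protection while sparing the baseline, but requires wild-type coexpression. This supports pore involvement without excluding other sites.

If too little current remains, choose a less acidic conditioning solution from your +50 mV curve.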